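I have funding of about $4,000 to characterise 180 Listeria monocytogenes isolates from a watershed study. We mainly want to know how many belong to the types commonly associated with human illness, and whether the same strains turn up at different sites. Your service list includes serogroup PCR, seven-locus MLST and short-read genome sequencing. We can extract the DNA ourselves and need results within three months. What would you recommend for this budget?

I'd recommend serogroup PCR on all 180, then genome sequencing of a selected subset. At about $22 per isolate, your budget is unlikely to cover sequencing everything. For planning, $5 to $8 per PCR and $80 to $100 per genome would allow roughly 25 to 35 genomes, subject to a quote.

The PCR will count the groups containing serotypes 4b, 1/2a and 1/2b, which cause most human illness. These groups cover most environmental isolates too, so the proportion in IVb, which includes several major clinical clones, will be the most informative figure. It may run low, because some 4b and 1/2a strains found in water have lost or gained marker genes and read as IIb, the 1/2b group. How often is unknown, so report unchecked ones as "PCR profile IIb, serotype unconfirmed".

Only sequencing can convincingly show shared strains. Choose isolates of the same serogroup from different sites, favouring IVb and connected waterways. Include several IIb isolates and infer their serotypes from their closest reference genomes, since software serogrouping repeats the PCR's error. Core-genome MLST differences of about seven alleles or fewer suggest a close relationship, although a subset will miss some sharing. I'd skip seven-locus MLST, which can cost nearly as much and comes free with the genome data.

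If shared strains matter most, keep one isolate per sample and put everything into sequencing. Also ask your public health laboratory or GenomeTrakr, as they sometimes sequence environmental isolates for free.

Extract from single-colony cultures with a lysozyme step, aiming for at least 20 ng/µL by fluorometry, so one preparation serves both tests. Allow three weeks for extraction, two for PCR and six for sequencing and analysis.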